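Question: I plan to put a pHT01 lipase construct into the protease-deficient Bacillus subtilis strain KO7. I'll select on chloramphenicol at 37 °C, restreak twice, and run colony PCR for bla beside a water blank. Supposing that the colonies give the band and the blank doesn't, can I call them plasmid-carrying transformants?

Best answer: People often warn about leftover transformation DNA on the plate, but two restreaks should leave that behind. I would ask instead whether an engineered host could supply the signal itself, since strain construction can leave DNA that later passes for your own.

That requires vector remnants in the chromosome. The protease-deficient strains WB800 and WB800N have them: an integrated pBR322 derivative with bla, the ColE1 origin and cat sequence. In those hosts, the band needs no transformation, and a shuttle vector can recombine into the remnant to give resistance without free plasmid.

You, however, are using KO7, whose deletions are markerless and which has no such remnant. Your primers have no resident bla to amplify, and your backbone has no old vector to recombine with. So yes, count the resistant, PCR-positive colonies as transformants and move on to expression.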